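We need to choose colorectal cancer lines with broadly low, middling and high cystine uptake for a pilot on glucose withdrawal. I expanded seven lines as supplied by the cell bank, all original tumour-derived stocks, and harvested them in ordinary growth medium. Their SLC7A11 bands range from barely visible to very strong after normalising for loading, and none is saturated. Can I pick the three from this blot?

Yes, choose one faint, one intermediate and one strong line, with clear separation between them. Band intensity tends to overstate uptake when SLC7A11 has been added from a construct, probably because the extra protein competes with other transporters for SLC3A2 to reach the surface. Your original stocks make only their own SLC7A11, and among such cancer lines abundance broadly follows uptake. That is enough for the rough ranking you need. Record the normalised intensities, describe the lines as low, intermediate and high expressers, and start the pilot.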